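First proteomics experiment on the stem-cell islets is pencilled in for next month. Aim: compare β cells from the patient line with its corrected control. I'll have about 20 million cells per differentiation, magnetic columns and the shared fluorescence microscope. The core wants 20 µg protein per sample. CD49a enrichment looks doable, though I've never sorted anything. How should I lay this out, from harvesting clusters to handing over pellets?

I'd use CD49a enrichment on four independent differentiations per line, processing patient and control side by side. Rehearse once now to measure yield and confirm that both lines express CD49a similarly.

1. Dissociate washed clusters in TrypLE for 10 to 15 minutes at 37°C. Strain at 40 µm, count and save an unsorted aliquot.
2. Stain with CD49a-PE, starting at 1:100 for 20 minutes, in cold PBS with 0.5% BSA and 2 mM EDTA.
3. Wash, then add 20 µL anti-PE microbeads and 80 µL buffer per 10 million cells for 15 minutes at 4°C.
4. Wash, load a pre-rinsed LS column, rinse three times and elute off the magnet. Budget for 2 to 4 million cells.
5. Stain input and eluate aliquots for C-peptide and somatostatin with DAPI, plus NKX6.1 if channels allow, counting 500 cells each. δ cells can follow β cells even after CD26 depletion, though not in every lab, so check during your rehearsal. Aim for 70 to 80% purity (C-peptide-positive, somatostatin-negative) and over 85% viability.
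6. Wash three times in plain PBS, since BSA swamps the spectra. Snap-freeze million-cell pellets in low-bind tubes and store at −80°C. Each should comfortably exceed 20 µg, but confirm by BCA.
7. Submit everything together for randomized processing.

Unequal purity can masquerade as a genotype effect, so record it and the somatostatin-only (δ) fraction for every sample. If purity is low, try a second column, or deplete CD26-positive cells first if α cells are the contaminant.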